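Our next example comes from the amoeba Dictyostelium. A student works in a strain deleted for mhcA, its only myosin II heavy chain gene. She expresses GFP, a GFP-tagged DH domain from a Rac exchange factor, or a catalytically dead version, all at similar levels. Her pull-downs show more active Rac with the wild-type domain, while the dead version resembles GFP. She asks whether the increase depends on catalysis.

A rushed answer, read straight from the pull-down bands, could mistake unequal loading for activation. So have her divide bound Rac by total Rac in each sample, then express that ratio relative to GFP. She should use cells at the same growth stage, harvest them alike, and repeat with independent cultures.

Can she trust the dead domain? Remember when such a control misleads. In some animal cells, active myosin II holds Dbl-family exchange factors by their DH domains and inhibits them. A dead fragment can compete for myosin and apparently set those factors loose, raising GTPase activity without catalyzing anything. Laboratories differ on how widely that happens, so check it in your own cells against the tag alone.

Now look at her strain. It has no myosin II, so nothing is held on myosin II to be released. Her mutant also sits at the GFP level. Blebbistatin and myosin immunoprecipitations would add nothing. If the normalized pattern holds, she can draw the ordinary conclusion that the increase requires the fragment's exchange activity.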